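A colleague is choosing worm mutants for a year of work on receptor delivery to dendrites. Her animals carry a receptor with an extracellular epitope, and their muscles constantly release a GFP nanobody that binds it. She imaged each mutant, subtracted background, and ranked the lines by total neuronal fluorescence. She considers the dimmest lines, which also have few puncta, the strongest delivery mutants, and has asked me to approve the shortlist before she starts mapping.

The nanobody is never washed away. It follows the receptor into the neuron, so her images record past surface exposure as well as present. Despite acidity and degradation, internalized label can supply most of the light. Her dimmest lines could therefore deliver receptor normally and fail to take it back in.

At steady state, total signal is S(1 + kT), where S is surface fluorescence, k is the internalization rate constant, and T is the lifetime of internal fluorescence. If kT is 4, a complete uptake block that doubles surface receptor leaves only 40% of the original brightness.

Before approving the list, I would ask for the following.

1. Tag the receptor's cytoplasmic end red, and confirm that green labeling needs the epitope. Red-only puncta suggest biosynthetic carriers, while two-color puncta contain receptor that has reached the surface.
2. Most importantly, identify the dominant pool in wild type. Compare summed punctate and diffuse green, then bleach both pools of directly tagged receptor. Surface receptor recovers laterally, while isolated vesicles recover poorly. Check AP-2 and RAB-7 overlap, since surface clusters can also be immobile.
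3. Score total green and puncta per micron separately in every line. When both fall, suspect reduced uptake first.
4. Block uptake acutely with temperature-sensitive dynamin, heating controls identically and counting by region. Disappearing puncta support an endocytic origin. If they remain, verify the block and test them with both colors, endosome markers and AP-2 loss.
5. Examine red fluorescence for low expression or cell body retention, and confirm nanobody secretion.
6. Judge distribution with a direct endogenous tag, since overexpression can misplace receptor.

Evidence for dimming after an uptake block is narrow, so she should measure the effect for her receptor. If its signal proves mostly superficial, her ranking may hold. Otherwise, she needs to separate uptake candidates from delivery candidates before mapping.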